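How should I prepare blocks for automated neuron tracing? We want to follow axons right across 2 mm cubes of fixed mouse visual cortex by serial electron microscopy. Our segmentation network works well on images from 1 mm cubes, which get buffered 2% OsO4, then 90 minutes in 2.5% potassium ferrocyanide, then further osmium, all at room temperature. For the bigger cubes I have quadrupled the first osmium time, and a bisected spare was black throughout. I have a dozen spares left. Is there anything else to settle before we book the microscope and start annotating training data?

The unchanged 90 minutes in ferrocyanide is what stands out. In a 2 mm block it can leave a staining gradient, and your network may merge neighbouring axons wherever membranes are faint. A black interior only shows that osmium got there.

Quadrupling this bath too would be a guess. Ferrocyanide can strip osmium from the outside of a block while the middle is still waiting, and very long soaks at room temperature can break tissue apart. Labs disagree about the safe duration. Damage is possible past roughly 12 hours, yet 17–22 hours followed by more osmium can stain 2 mm brain evenly and strongly. The reason for the disagreement is unknown.

Your best option is therefore to adopt a protocol validated for 2 mm brain in its entirety, including the later osmium, and inspect one finished block at its edge and centre. If none suits your workflow, use the spares:

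1. Osmicate them and verify penetration to the middle, as you did before.
2. Give them buffered 2.5% ferrocyanide at room temperature for, say, 1.5, 6, 12, 18 or 24 hours. Process them identically afterwards.
3. If you have X-ray access, secure one in a sealed vial of the solution and image it about every minute. Correct for illumination and bath background, then plot absorption by depth and time. Record height too, since shrinking 2% in each direction raises density about 6%.
4. Examine the edge and centre of every block by electron microscopy. This is the deciding step, because X-ray density cannot establish membrane contrast. A pale rim, pale areas around vessels or crumbling suggests too long a bath, and a faint core suggests too short a bath.
5. Take the shortest time that makes membranes traceable in both places.

Start annotating once the staining is settled, and draw training images from several depths.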